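In practical experience, seawater-based R2A and casamino acids media can abolish the response of the biosensor Chromobacterium violaceum CV026 to C6 acylhomoserine lactone (C6-AHL), even with no cells present. After a day in these media, the AHL gives no purple halo. Screens for AHL degradation usually add the signal directly to cultures and score halo loss, so every isolate can look like a degrader.

**What should I do instead?**

Keep these media for growth, but move the cells to phosphate-buffered saline (PBS) for the assay. Pellet a 24-hour culture, remove the medium, and resuspend in 0.5 mL of 1× PBS containing 10 μM C6-AHL. Shake overnight at 30°C, then test the supernatant on CV026. Treat cell-free PBS with AHL identically, and score isolates only if this control gives a strong halo.

This approach finds genuine degraders, although it has not been compared side by side with incubation in medium. Hits still need confirmation. Pelleting discards enzymes already secreted, so a negative result does not exclude activity.

**Why does the halo disappear?**

The cause is unknown. One untested explanation is that the media are alkaline enough to inactivate AHL, but they could instead suppress the biosensor's growth or pigment production. Removing the medium helps either way.

**How do I check my own medium?**

Before assaying directly in any medium, incubate 10 μM C6-AHL in cell-free medium and in PBS for 24 hours at 30°C, then compare replicate wells on CV026. If both give similarly strong halos, keep the medium. If only PBS gives a strong halo, use PBS. If PBS gives a weak or absent halo, check the AHL stock, buffer and biosensor, then repeat. This detects the problem without identifying its cause.

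**How widely does this apply?**

The experience covers these two media in 75% seawater, with 10 μM C6-AHL and CV026 at 30°C. Other recipes, AHLs, biosensors and incubation times need their own cell-free check. Marine broth appears to support the assay, but isolates from these two media mostly fail to grow in it.

**When is the usual approach right?**

Incubate AHL in the culture, or in its supernatant for secreted enzymes, when each run's cell-free medium control gives a strong halo. Samples must also stay below about pH 7.5, because that control misses alkalinity caused by growth. Otherwise, grow isolates in their preferred medium and run the AHL incubation in PBS.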